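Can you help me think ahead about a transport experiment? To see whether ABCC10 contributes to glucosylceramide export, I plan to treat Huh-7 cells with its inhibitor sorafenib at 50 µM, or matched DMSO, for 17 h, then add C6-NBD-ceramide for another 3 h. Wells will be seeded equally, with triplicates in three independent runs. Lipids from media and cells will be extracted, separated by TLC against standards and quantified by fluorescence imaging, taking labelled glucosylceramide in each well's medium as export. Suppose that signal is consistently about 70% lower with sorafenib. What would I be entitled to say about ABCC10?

The detail that stands out is 50 µM sorafenib for 20 hours in total. Huh-7 growth is typically inhibited at a few micromolar, so this is roughly ten times that level. Sorafenib inhibits several kinases and impairs mitochondrial function, and at this exposure I would expect substantial stress and cell loss. Equal seeding will not mean equal numbers of working cells when the label goes in.

That matters because the cells have to make the glucosylceramide before they can export it. They must take up the NBD-ceramide and glucosylate it at the Golgi using UDP-glucose. Could reduced production account for a fall as large as 70%? It easily could. For illustration, half as many cells, each making 60% as much, would give 30% of the control signal with export working perfectly. The effect applies only to the drug wells, runs in the same direction as transport inhibition and would repeat in all three runs.

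Your cell extracts provide the first check. For each well, calculate labelled glucosylceramide in the medium as a fraction of that in medium plus cells. If the total falls by about 70% and the fraction is unchanged, reduced production explains the result. If the total is preserved and the lipid is retained in the cells, export is impaired. Measure viability and protein alongside, since leakage from dying cells can distort that fraction.

Even a lower fraction would not identify ABCC10, because sorafenib affects other ABC transporters. Use a short, non-toxic exposure after labelling, and test ABCC10 knockdown or knockout, ideally with rescue.

From the medium signal alone, you could say that sorafenib-treated wells released about 70% less labelled glucosylceramide. You could not conclude that ABCC10 contributes to its export.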